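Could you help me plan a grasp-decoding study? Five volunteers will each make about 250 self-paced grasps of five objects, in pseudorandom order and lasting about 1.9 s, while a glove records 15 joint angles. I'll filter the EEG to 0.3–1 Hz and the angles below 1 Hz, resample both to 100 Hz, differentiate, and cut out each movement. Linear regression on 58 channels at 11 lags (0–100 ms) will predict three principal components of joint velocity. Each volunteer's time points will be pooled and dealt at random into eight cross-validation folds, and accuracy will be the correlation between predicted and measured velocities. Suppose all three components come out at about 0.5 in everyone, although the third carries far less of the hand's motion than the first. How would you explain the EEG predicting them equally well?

Signals filtered below 1 Hz barely change in 10 ms. Dealing time points at random therefore leaves nearly every test sample with almost identical neighbours in the training set, so cross-validation rewards overfitting.

The effect is large here. Each volunteer supplies about 475 seconds of movement, or roughly 700 to 1,000 independent values at this bandwidth. Your 638 predictors are redundant, but plausibly amount to 120 to 240 independent ones. The chance correlation of a fitted regression is about the square root of predictors over observations, which gives roughly 0.4 to 0.5. That figure depends on the target's smoothness and not its amplitude, so all three components would score alike in everyone.

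Hold out whole trials or, better, contiguous blocks with gaps of several seconds. Then compare accuracy with the same analysis after pairing EEG with the wrong trials, which also estimates what stereotyped movement timing contributes.

The equal scores are most likely produced by leakage between folds, and they do not yet show that the EEG predicts any of the components.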